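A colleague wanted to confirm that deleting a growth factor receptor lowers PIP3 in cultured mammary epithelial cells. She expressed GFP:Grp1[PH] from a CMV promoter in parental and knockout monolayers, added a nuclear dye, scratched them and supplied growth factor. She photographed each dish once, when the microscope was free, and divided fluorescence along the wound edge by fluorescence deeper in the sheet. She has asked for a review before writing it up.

The detail that matters is the CMV promoter, which puts abundant sensor into cells expected to have little PIP3. In Drosophila embryos, this probe at high levels can remain regionally enriched, and even cover more territory, when the receptor Torso is missing. It may bind other lipids, although folded membrane or receptor-independent PIP3 could also contribute. That evidence is qualitative and may not extend to cultured cells, but it means an edge-to-interior ratio could mask or invert a real loss. Untimed pictures add a second risk, since a genotype difference can emerge within minutes.

She should repeat the measurement as follows.

1. Run a separate pilot to choose the comparison time. In fly pole buds the landmark is cycle 10 metaphase, whereas here growth factor addition is the natural zero.
2. Acquire confocal stacks through the edge cells before and after stimulation. Steps of 1 µm every 30 seconds are a starting point, with finer spacing for flat cells.
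3. Segment each cell and its nucleus in three dimensions.
4. Erode the cell mask and exclude the nucleus to define cytoplasm. Subtract the eroded mask from a dilated mask to define membrane, with radii that span the visible rim.
5. Keep membrane pixels brighter than 105% of the mean cytoplasm around the nucleus.
6. Calculate mean membrane divided by mean cytoplasm from raw intensities, and average cells within each independent culture at every frame.
7. Display the complete aligned curves, and compare cultures by Mann–Whitney test at the chosen time.

Her controls should include unmodified parental cells, a known high-PIP3 condition and a general membrane marker analyzed identically. If that marker changes in step with the sensor, shape may be responsible. She should also try neighboring thresholds, because selecting bright pixels can compress differences, and repeat with a weaker promoter or another probe. Even then, low ratios may include nonspecific binding and support only relative comparisons.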